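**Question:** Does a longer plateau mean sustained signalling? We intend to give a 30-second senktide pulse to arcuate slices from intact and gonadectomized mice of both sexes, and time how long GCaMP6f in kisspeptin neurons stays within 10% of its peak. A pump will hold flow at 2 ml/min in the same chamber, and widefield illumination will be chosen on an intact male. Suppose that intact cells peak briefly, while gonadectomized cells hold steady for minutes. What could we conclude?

**Best answer:** Slow washout would be most readers' first thought, but both groups share a chamber and a flow rate. I'd pay more attention to your reading the shape of a peak through a window sized for a different kind of sample. If an intervention lifts the level from which a signal starts, the top of the response can pass out of that window. The record then stays level for as long as the true signal is out of range, even while that signal is rising and falling.

With the light chosen on an intact male, the gonadectomized slices are the ones at risk. Your time near peak would become time spent saturating the camera, and you might propose a sustained signalling state to explain a response that was actually decaying throughout most of the plateau. No later normalisation could recover its shape.

Expect these neurons to be several times brighter at rest after gonadectomy in either sex. This happens even with a constitutive promoter, apparently similar amounts of indicator and no extra baseline events, and the reason is unsettled. They also respond more strongly to senktide, so they need more room above a baseline that is already higher.

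Choose the illumination by giving your pulse to both intact and gonadectomized pilot slices. Where a common level fails, dim the light for the brighter tissue until the resting histograms agree, without touching exposure or gain. A sensible start puts the 90th percentile of pixel values under about 30% of full scale. Record the power used, and time the plateaus only after confirming that peak pixels stay in range and that the groups bleach at similar rates.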